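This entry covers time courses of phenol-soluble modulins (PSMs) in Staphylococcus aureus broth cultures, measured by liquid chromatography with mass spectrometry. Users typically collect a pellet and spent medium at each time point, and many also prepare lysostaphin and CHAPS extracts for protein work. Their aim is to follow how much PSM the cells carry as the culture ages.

Reserve a separate pellet for PSMs and extract it without lysis.

1. Harvest 5 ml and analyze the medium too, because it usually holds most of the peptide.
2. Vortex the intact cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride. Lysostaphin followed by CHAPS recovers less, possibly because cell proteins or lipids trap PSMs.
3. Collect the supernatant after 5 minutes at about 20,000g. Desalt it, checking recovery with standards, because guanidine suppresses ionization.
4. Calibrate with each N-formylated peptide, since responses differ.
5. Compare wash and lysate by SDS-PAGE at equal cell equivalents. Fewer bands in the wash suggest little breakage.
6. Report extractable surface PSM. Never use the protein extract as a total or subtract the wash from it, because even a mass spectrometer cannot detect peptide lost during preparation.
7. If lysis is essential, spike intact and lysed portions before centrifugation, alongside unspiked portions. Divide each increase by the amount added to obtain recovery. Evidence for the loss is narrow, so its size needs checking locally.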